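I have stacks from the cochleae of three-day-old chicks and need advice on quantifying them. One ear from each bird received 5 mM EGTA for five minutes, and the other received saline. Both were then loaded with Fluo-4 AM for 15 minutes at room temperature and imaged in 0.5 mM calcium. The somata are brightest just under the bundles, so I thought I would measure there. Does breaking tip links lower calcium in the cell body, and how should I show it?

In hair cells loaded this way, the bright upper soma contains dye that is apparently trapped in organelles and keeps glowing after tip links break. Your gentle loading reduces this without removing it, so a box there could show no change. Use the lower half, where you can expect to lose about half the fluorescence.

1. Confirm that the somata are unsaturated, then reslice along each cell's long axis.
2. Plot intensity from bundle to base for several cells from each treatment, marking where the puncta end.
3. Set boxes from the middle of the soma to just within the basal pole. If puncta extend lower, move the top edge down by one rule for all ears.
4. Drop extremely bright, extruding cells and those with splayed bundles. Dimness alone is no reason to exclude a cell, since EGTA also causes it.
5. Divide each box's mean intensity by the mean for that bird's saline ear, and score bundles separately.

If bundles dim while somata hardly move, inspect your boxes for puncta. Report the outcome as relative fluorescence, since it is not calibrated to concentration.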